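Anyone printing gene-delivery vectors in tiny islands would assume that rinsing makes the array cleaner. Yet rinsing just before or after adding cells can increase cross-contamination, possibly because the flow carries vector or loosely attached cells onto neighbouring islands.

Biosensor users similarly assume that an antibody stays on the sensor that captured it. Some antibodies leave faster once they bind their target. A reference sensor in buffer misses this extra loss, so binding reads low. In both cases, the surface being read is no longer the one prepared.

**Exercise**

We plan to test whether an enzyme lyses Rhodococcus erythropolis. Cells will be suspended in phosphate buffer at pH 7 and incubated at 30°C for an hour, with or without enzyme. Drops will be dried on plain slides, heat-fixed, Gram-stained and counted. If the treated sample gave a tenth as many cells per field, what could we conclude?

**Solution**

The measurement trusts a deposited layer to stay put through several changes of liquid. Wherever attachment is weak, removal can pass for destruction. The cells correspond to the printed vector, and the staining washes to the array's rinse. The untreated slide, like the reference sensor, corrects for loss only if both samples detach equally. An enzyme that merely made cells less sticky could therefore be reported as lytic.

For Rhodococcus this is a suspicion. In the related mycobacteria, heat retains broth smears poorly even with albumin, but subsequent UV-C makes the albumin an effective adhesive. Test that remedy before claiming lysis.

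Add 0.5% bovine serum albumin to both samples just before smearing. Air-dry, heat at 65°C for 2 hours, and irradiate uncovered for 10 minutes at about 3.5 mW/cm². Prepare triplicates with paper-shielded partners, and count them coded. If unequal wash-off explains the gap and the treatment holds these cells, the gap should narrow on the irradiated slides.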